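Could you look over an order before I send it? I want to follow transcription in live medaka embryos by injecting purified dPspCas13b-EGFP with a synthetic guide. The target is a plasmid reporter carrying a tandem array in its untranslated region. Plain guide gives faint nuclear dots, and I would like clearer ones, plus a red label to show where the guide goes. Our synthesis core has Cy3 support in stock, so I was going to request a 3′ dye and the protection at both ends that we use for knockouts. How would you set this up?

A transcript lights up only if dCas13 recognizes the guide's direct repeat, so the two ends of the guide are not interchangeable. PspCas13b guides have the spacer at the 5′ end and the repeat at the 3′ end. Your Cy3 support would put the dye on the repeat, where it can abolish labeling altogether, probably by disturbing folding or recognition. On the spacer end, the same dye can improve contrast over plain guide.

1. Change the order to 5′-Cy3-spacer-repeat-3′-OH, and write "repeat unmodified" on it. This matters more than anything below. You may add 2′-O-methyl phosphorothioate to the first three spacer nucleotides, but it is optional alongside the dye.

2. Ask the core to use an ordinary support, couple Cy3 as the last phosphoramidite and deprotect mildly. Coupling Cy3 NHS ester to a 5′ amino linker also works. Request HPLC purification.

3. Preassemble about 5.6 µM protein with 8.4 µM guide. Inject about 1 nL at the one-cell stage, with your reporter at 50 ng/µL in the mix.

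4. Inject siblings with your plain guide and with a non-targeting guide, and image all groups with the same settings.

5. Count nuclear puncta in the EGFP channel, leaving out the larger nucleolar aggregates. Red fluorescence shows only delivery, and red cytoplasmic dots can be nonspecific. Confirm the puncta by single-molecule FISH.

6. Titrate for signal-to-noise. Try a third as much guide, and avoid rescuing dim dots with more dPspCas13b, which tends to raise background.

These amounts and expectations come from zebrafish, so your sibling comparison is the real test for medaka. The evidence against the repeat end is also narrow and does not show that backbone protection alone is harmful there. However, zebrafish imaging through gastrulation does not need it, so I would begin without it.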